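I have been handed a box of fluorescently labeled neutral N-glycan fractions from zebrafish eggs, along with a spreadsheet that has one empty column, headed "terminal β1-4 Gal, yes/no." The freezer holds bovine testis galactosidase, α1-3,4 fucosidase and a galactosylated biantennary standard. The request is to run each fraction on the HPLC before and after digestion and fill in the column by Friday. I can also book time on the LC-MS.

The word that stops me is "zebrafish." These eggs can extend Lewis x with a further galactose, giving a Galβ1-4Gal end that my galactosidase leaves alone. Could I unmask it with the fucosidase? No, because that same end protects the fucose. A fully capped glycan would sit through both digests while my standard, which only tests Galβ1-4GlcNAc, behaved perfectly.

I therefore need masses before I write any "no." I will flag hexoses beyond three mannoses and one galactose per antenna, remembering that free egg glycans often have a single core GlcNAc. Stationary peaks get fucosidase followed by galactosidase, beside inactive-enzyme controls. Losing 146 and then 162 Da would point to ordinary Lewis x. Whatever survives goes to MS/MS, where I will look for Hex2HexNAc1dHex1.

I also need something to prove linkage. The pneumococcal galactosidase might remove the cap, but I would have to try it on a known Galβ1-4Gal glycan first.

The spreadsheet needs a third answer, "resistant, unresolved." A fraction earns "no" only when I have positively excluded the residue from every peak.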